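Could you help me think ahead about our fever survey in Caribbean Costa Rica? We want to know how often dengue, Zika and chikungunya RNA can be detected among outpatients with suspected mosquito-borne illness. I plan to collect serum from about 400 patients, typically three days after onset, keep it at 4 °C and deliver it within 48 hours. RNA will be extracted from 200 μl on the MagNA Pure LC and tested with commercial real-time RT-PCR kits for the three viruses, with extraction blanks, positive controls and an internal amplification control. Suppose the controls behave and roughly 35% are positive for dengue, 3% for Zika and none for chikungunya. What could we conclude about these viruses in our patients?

You could conclude that dengue is by far the most frequently detected of the three, that Zika is present at a low level, and that chikungunya was absent or rare among these outpatients during the survey.

With 400 patients, you would have about 140 dengue positives (95% interval roughly 30 to 40%) and 12 Zika positives (roughly 1.5 to 5%). Finding no chikungunya puts its detection rate below about 1%. Day three falls within the usual viraemic period for all three, up to 48 hours at 4 °C preserves the RNA adequately, and your controls argue against contamination, inhibition and assay failure.

Might another virus, such as Mayaro or Oropouche, be hiding among the negatives? It could, but that would not change your percentages, because such a patient is correctly counted as negative for the three RNAs you set out to measure. Report the figures as RNA detection rates among suspected cases, and describe the remaining 62% or so as having none of these three viruses detected.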